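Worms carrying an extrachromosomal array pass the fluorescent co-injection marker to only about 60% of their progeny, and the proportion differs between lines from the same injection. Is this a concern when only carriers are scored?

No, 60% is a perfectly good transmission rate, and differences between lines are expected. Each line carries an independently assembled array with its own size and copy number, and arrays segregate imperfectly at cell division. Scoring only carriers is standard practice.

Score two or three independent lines and report them separately, since expression levels also vary between arrays. Use the non-fluorescent siblings from the same plates as controls, ideally recording the phenotype before checking the marker. If the effect is subtle, add a line carrying the marker with empty vector.

The main limitation is mosaicism. Arrays are also lost in somatic divisions, so a worm with a marked pharynx may lack the transgene in the cells you care about. This usually makes rescue or knockdown look incomplete, and a fluorescent reporter in the target tissue lets you choose the right animals. Non-carriers can also inherit maternal product or RNA silencing, so include the parent strain for early phenotypes or hairpin experiments.

Maintain each line by picking five to ten fluorescent L4s, because chunking lets non-carriers take over, and freeze it early. Integration is worth the effort if you need uniform populations for bulk assays, while a single-copy insertion is better for near-native dosage or germline expression. For ordinary scoring, just set up about twice as many animals as you need.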